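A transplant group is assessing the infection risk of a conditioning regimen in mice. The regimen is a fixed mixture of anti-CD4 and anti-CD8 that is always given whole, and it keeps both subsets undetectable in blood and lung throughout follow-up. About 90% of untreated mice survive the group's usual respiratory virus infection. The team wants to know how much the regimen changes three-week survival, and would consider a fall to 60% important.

Start with how the observations arise. Each mouse receives a treatment and either survives or reaches the humane endpoint. Two subsets, each present or absent, give four possible conditions, each with its own survival probability.

When the question is whether T cells play any role, all four matter. A lone subset can cause damage, so double depletion may look harmless while single depletions reduce survival. Evidence for that reversal is mixed, and anyone asking about subsets should check it with all four groups.

Here, however, the mixture is always given whole and removes both subsets. No recipient is left with just one, and the quantity wanted is the net effect of losing both. Two groups are sufficient.

1. Randomize mice to the regimen or matched isotype, run them concurrently, and record endpoint times through day 21.

2. If x of n independent animals survive, the count is binomial. The estimate S = x/n therefore has approximate variance S(1−S)/n.

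3. Define the effect as D = S1 − S0, where 1 denotes the regimen and 0 denotes control. Independent variances add, so SE = √[S1(1−S1)/n1 + S0(1−S0)/n0].

4. For 80% power at a two-sided level of 0.05, the true difference must be about 1.96 + 0.84 = 2.8 standard errors. Solving for equal groups gives n = 7.84 × [S1(1−S1) + S0(1−S0)]/D². Substituting 0.6 and 0.9 gives about 29. This approximation is somewhat optimistic, so plan about 35 each.

5. Report D ± 1.96 × SE, using a score interval instead if deaths are few. Compare the curves by one log-rank test at 0.05, which needs no correction.

6. Report daily weights and survivors' final lung virus as well, since the regimen could delay recovery without changing survival.

The resulting difference estimates the survival cost of the regimen as it is used.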